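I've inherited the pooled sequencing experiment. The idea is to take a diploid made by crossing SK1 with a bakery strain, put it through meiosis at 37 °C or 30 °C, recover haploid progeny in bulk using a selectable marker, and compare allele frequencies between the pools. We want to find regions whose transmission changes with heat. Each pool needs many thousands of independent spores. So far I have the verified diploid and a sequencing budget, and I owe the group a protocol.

The highest temperature at which yeast will yield spores depends on the culture method. Close to that limit, a shaken acetate culture can produce almost nothing while a lawn on agar sporulates well. A big flask is tempting for bulk work, but I could end up sequencing a bottleneck or wrongly abandoning 37 °C.

I'll write the protocol around lawns for both pools. Three separate colonies each get a night in 5 mL YPD at 30 °C, a gentle spin, and resuspension in 450 µL sterile water. Each plate receives 150 µL and contains 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. They stay at their assigned temperatures for ten days. If I need more spores, I'll add cultures and plates.

Having SK1 as a parent is encouraging, though it guarantees nothing for this hybrid. I'll run a small liquid culture beside the first plates, compare tetrad yields from duplicate counts of 200 cells, and dissect about 24 tetrads per condition for viability. Whichever method wins will serve both pools. Only if both fail will I propose milder heat.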